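# IP3R2 knockout does not reliably silence VTA astrocytes

In young adult mouse ventral tegmental area (VTA) slices, norepinephrine can activate nearly all wild-type astrocyte somata and about nine in ten IP3R2 knockout somata. Wild types mostly show large oscillations, while responding knockout somata show a sustained rise about a third as high, with roughly half the first-minute area under the curve. Treating knockouts as silent can wrongly rule out astrocytes, and counting responders hides most of the genotype effect. Compare response size and shape instead.

These figures reflect one lab's preparation. Results differ between labs for unknown reasons, and wild-type VTA somata can show no obvious response even at 40 μM. Before interpreting knockouts, confirm that your own wild-type slices respond. If they do not, use hippocampal slices as a positive control, and draw no conclusion from silent VTA knockouts.

The knockout response depends on stored calcium, probably released through other IP3 receptors.

Image wild-type and knockout littermates identically. This procedure is workable:

1. Select GCaMP-expressing somata at 820 nm, where fluorescence is independent of calcium, to avoid picking only responders.
2. At 920 nm and in 1 μM TTX, take three two-minute baseline recordings, then apply 10 μM norepinephrine for three minutes.
3. Calculate ΔF/F0 = (F − F0)/F0 using the pre-drug baseline, since a sliding baseline can erase a plateau.
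4. Mark onset when the whole-field signal exceeds its baseline mean by two standard deviations.
5. Over the next minute, count somata exceeding their baseline mean by four standard deviations.
6. Among responders, compare maximum amplitude, area and trace shape. Skip peak frequency, because knockout peaks cannot be separated reliably.

These expectations apply to lateral posterior VTA slices from roughly 50-day-old mice of both sexes, with whole-body knockouts, virally delivered GCaMP6f, two-photon imaging and 10 μM bath norepinephrine. Check before relying on them at other ages or doses, beyond the first minute, or with natural release.

In hippocampus and cortex, expect knockout somata to be nearly silent, with some activity left in processes. This is not a like-for-like comparison, so stimuli, preparation or analysis could explain the contrast rather than the region itself.

Normal behavior in knockouts cannot exclude a role for VTA astrocytes. For behavioral questions about norepinephrine, check for residual responses, then try astrocyte-specific α1 receptor knockdown first.

By default, confirm the wild-type response, treat the knockout as a partial loss, and report amplitude, area and shape.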